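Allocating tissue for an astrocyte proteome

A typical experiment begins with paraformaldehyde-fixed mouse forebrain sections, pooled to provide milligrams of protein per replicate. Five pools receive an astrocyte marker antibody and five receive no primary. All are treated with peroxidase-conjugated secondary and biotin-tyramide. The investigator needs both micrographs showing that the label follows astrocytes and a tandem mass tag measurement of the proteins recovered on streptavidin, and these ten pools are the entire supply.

The same sections can serve both purposes. Reserving tissue solely for microscopy assumes that avidin and chromogen spoil enrichment, yet stained material remains usable after hot SDS extraction, probably because denatured avidin releases the tissue-bound biotin.

1. Quench all pools in 3% hydrogen peroxide for one hour and wash.
2. Incubate one pool from each group in avidin-biotin-peroxidase complex for 30 minutes, wash, and develop with Deep Space Black. Balanced staining prevents confounding.
3. Photograph the sections without permanent mounting and recover them.
4. Sonicate each of the ten pools in 4% SDS, 1% deoxycholate and 50 mM triethylammonium bicarbonate. Hold at 99 °C for one hour.
5. Reduce and alkylate equal amounts of clarified protein, capture at 2% SDS, wash, digest on the beads and assign randomized channels.

Retain the photographed pools once principal component analysis and heatmap clustering place them with their unstained counterparts. A systematic departure exceeding replicate variation warrants a covariate or removal. Validation is narrow, so other chromogens or much smaller inputs require their own comparison of stained and unstained tissue.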